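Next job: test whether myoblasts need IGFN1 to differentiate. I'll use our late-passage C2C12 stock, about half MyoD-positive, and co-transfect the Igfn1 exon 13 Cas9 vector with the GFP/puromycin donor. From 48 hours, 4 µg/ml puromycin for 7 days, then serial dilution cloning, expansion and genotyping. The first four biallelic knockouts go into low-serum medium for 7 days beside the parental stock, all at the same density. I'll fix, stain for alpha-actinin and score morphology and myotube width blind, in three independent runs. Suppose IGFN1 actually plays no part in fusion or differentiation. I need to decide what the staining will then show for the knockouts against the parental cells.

The detail that matters most is that only half your stock is MyoD-positive. The parental culture can still form myotubes from its competent cells, whereas each knockout inherits the tendencies of one founder. MyoD does fluctuate, so some negative cells will recover, but in late-passage C2C12 much of that loss is likely to reflect lasting poor myogenic capacity. If roughly half the founders are poor, the chance of at least one poor clone among four is about 94%, and you would expect about two.

Selection, cloning and expansion add many divisions that the parental cells don't undergo, which tends to erode differentiation further. Equal plating density and three runs won't remove either effect, because you are retesting the same clones.

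So even with IGFN1 irrelevant, expect uneven knockouts that probably look worse than the parental stock overall. Some will show little alpha-actinin and mostly mononucleated cells or sparse, thin myotubes, while others may match or beat the parent. That could easily be mistaken for a requirement for IGFN1.

I'd start from early-passage cells that fuse well and compare several knockouts with several non-targeted clones taken through the same selection and cloning. Check MyoD in each, and attribute a defect to IGFN1 only if restoring it rescues that clone.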